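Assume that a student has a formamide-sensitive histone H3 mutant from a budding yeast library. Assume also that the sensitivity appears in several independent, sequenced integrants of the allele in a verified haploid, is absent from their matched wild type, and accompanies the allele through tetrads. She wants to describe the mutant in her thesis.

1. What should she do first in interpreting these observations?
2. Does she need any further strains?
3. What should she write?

1. She should identify which strains carry the argument, and base it on the independent integrants and their segregants. Recurrence makes an accident in one transformant an unlikely explanation. The matched wild type accounts for the cassette and background, and the tetrads tie the sensitivity to the altered locus.

2. She does not. More construction is needed when a phenotype rests solely on a library stock or a plasmid strain, because some yeast H3/H4 alleles grow differently in those two forms, and either might mislead. Her evidence already comes from newly made chromosomal copies, with inheritance checked. A plasmid version would bring in copy number as another variable, and a different result from it would not overturn her conclusion.

3. The straightforward reading is correct. She should name the strain background, give the formamide concentration and temperature, and show the integrants beside their control, together with the segregants. She should then state that the substitution causes formamide sensitivity in that background, and use those integrants for her next experiments.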